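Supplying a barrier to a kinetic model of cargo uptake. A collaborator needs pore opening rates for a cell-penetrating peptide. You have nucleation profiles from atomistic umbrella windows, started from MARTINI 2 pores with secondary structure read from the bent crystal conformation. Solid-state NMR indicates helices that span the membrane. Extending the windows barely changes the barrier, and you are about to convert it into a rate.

Inspect the pore-lining peptides first. Count how many cross the bilayer and how many curl back toward the same leaflet, both before and after backmapping.

A crystal bend entered as a turn becomes a coarse-grained hinge. The resulting U shapes stabilize pores less and may need microseconds to unfold, so modestly longer windows reveal nothing. The free energy can be tens of kJ/mol too high, and near room temperature every 6 kJ/mol of barrier changes a rate roughly tenfold.

To correct this, follow the NMR evidence and declare the whole peptide helical in MARTINI 2. Retain a hinge only if the pore-bound peptide is known to be sharply bent. Regenerate the pores from surface-adsorbed peptides, allowing 5 µs for them to line the initial defect and 500 ns per window before backmapping. Sample each atomistic window for 50 ns without peptide restraints, drop the first 10 ns, and apply weighted histogram analysis. Prepare three replicas and a bare control.

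Findings vary among laboratories, and lower barriers are not automatically right. Send the hinged result separately so your collaborator can test its effect.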